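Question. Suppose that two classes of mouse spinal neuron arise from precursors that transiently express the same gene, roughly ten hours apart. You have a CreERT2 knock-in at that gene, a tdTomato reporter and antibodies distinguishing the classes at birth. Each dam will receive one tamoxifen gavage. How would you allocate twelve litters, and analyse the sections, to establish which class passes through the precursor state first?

Model answer. The two cohorts share a driver and are separated by less time than the inducer may last. An early pulse can therefore reach both, and their labelling probably reflects driver abundance as well as drug timing.

If expression is higher in the second cohort, that class could dominate after the earliest dose and be wrongly declared first. Putting all twelve litters at that time would only make the error more precise. Such a reversal occurs with T-CreERT2 in mesoderm, but this driver might be steady or declining, so it needs checking.

I would use two litters to compare nuclear CreERT2 between stages, with identical induction, staining and imaging. Two more would be dosed before driver onset to put a lower bound on persistence, without assuming that any sparse label is selective.

The remaining eight would cover four progressively later dosing times, two litters each, spanning the expression period. In each pup I would calculate the labelled fraction of each class, then follow its decline across times, treating litters as replicates. Cells that have already lost the recombinase cannot respond however long the drug stays. The earlier class is therefore the one whose label disappears first as dosing is postponed.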